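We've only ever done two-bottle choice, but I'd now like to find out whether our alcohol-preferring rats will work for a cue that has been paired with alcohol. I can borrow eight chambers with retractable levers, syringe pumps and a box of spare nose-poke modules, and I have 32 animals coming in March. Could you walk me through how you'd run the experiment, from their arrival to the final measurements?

I would pair a lever with alcohol, then test whether the rats learn to nose-poke for the lever alone. Allow about twelve weeks.

Give them a week of acclimation and handling, then four weeks of 15% ethanol versus water, for 24 hours three times weekly. Form paired and unpaired groups of 16, matched on intake, and run four mixed squads daily.

After chamber habituation and a session or two of port training, give about 24 to 27 sessions, five weekly. Each has 12 trials in which the lever extends for 10 seconds, followed by 0.2 ml of ethanol regardless of pressing, at variable intervals averaging four minutes. Unpaired rats get their ethanol midway between lever presentations. Record lever contacts and port entries, calibrate the pumps, and check the cups for leftovers. Lever approach (sign-tracking) can take weeks to emerge.

Install two nose-pokes only for testing, counterbalancing the active side. Active pokes present the lever for about three seconds, inactive pokes do nothing, and no ethanol is delivered. Run 30 minute tests on four consecutive days, because with ethanol cues the first can miss the preference, even after brief habituation to the holes. The timing varies between labs, so check yours by analysing group, hole and day together. Your evidence is a larger active versus inactive difference in paired rats. Plan to compare sign-trackers with the other paired rats, since they alone may show it.

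Finish with blood ethanol measurements after a reminder session. If you care more about relapse, use self-administration followed by cue-induced reinstatement instead.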